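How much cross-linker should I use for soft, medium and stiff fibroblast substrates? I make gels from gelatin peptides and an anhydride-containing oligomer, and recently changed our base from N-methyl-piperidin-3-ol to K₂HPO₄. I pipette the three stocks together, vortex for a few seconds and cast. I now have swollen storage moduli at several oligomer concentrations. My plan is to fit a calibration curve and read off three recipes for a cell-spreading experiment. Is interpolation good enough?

Remake the calibration gels before fitting anything. Concentrated K₂HPO₄ gives a white precipitate where it hits the peptide. It will redissolve, but your oligomer starts cross-linking before that happens, which makes gels uneven and too soft. Your curve would reflect mixing as well as composition.

The essential change is to clear the precipitate before any oligomer goes in.

1. Prepare 37.5% (w/v) peptide, 0.87 M K₂HPO₄ and your oligomer series in DMF. A 7% oligomer stock is a sensible starting point.
2. Pipette 80 µL of phosphate into 320 µL of peptide, giving 174 mM phosphate and 30% peptide. Expect it to turn cloudy.
3. Mix thoroughly for a minimum of 30 s. Inspect the tube and keep going until the liquid is entirely clear.
4. Add 400 µL of oligomer and start timing. The gel now contains 87 mM phosphate and 15% peptide.
5. Vortex for 5 s and transfer straight to the moulds.
6. Allow roughly triple your former gelation time. Establish actual pouring and curing times with a rheometer time sweep or a test disc.
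7. Wash the gels, then compare swollen storage modulus, water content and salt-corrected dry mass with organic-base controls. They should be broadly alike, although pre-derivatised oligomers may give less dry mass. If a gel is unexpectedly weak, revisit step 3 first.
8. Fit the new curve, choose your three recipes and measure those gels to verify them.

Don't fight the cloudiness by using less phosphate, which is there to keep the amines unprotonated. Avoid K₃PO₄ too, as it makes weaker gels even when premixed. Adding phosphate last hasn't been tested separately, but it would leave the precipitate dissolving while the reaction runs.

The evidence does not cover a wide range of formulations, so run controls across your series, and recheck clearing if you change gelatin or raise the concentrations.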